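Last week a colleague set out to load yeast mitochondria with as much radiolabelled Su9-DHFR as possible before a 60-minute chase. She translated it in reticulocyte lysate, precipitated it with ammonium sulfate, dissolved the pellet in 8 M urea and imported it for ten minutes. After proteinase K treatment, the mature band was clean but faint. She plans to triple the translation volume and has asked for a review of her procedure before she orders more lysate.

Blaming the amount of lysate would overlook a preparation that may itself be lowering import. Su9 is a strong presequence, and precipitation followed by urea can reduce import of such fusions, probably by stripping away the lysate's targeting factors. She should keep the precursor in undiluted lysate, add it last to mitochondria prewarmed with ATP and NADH, and mix immediately. Before ordering anything, she should import untreated and denatured halves of one translation for ten minutes. Urea earns its place only if it gives more protease-protected mature protein.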